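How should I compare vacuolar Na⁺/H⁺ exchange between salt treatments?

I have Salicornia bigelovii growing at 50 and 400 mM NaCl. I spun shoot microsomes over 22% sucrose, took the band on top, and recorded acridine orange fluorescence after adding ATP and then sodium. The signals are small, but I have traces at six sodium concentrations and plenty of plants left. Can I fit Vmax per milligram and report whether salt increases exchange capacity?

A fit made now could describe a minor subset of vesicles and present it as the whole tonoplast. Your cushion holds material lighter than about 1.09 g/mL, whereas tonoplast from these shoots lies at roughly 1.11–1.13 g/mL (26–31% sucrose). Most probably went into the pellet. Dividing by protein cannot make the remainder representative, so repeat the isolation for both treatments.

1. Measure the osmolality of each treatment's sap and match its grinding buffer with sucrose. Hold EDTA and magnesium constant, since ribosome retention changes endoplasmic reticulum density.
2. Load fresh microsomes onto continuous 20–45% (w/w) sucrose gradients. Run them for about 14 hours at 100,000 × g and 4°C.
3. Take twelve equal fractions per tube and determine their sucrose content with a refractometer.
4. Blot them all for V-ATPase to find the tonoplast. Track contamination with P-type H⁺-ATPase, PsbA, and endoplasmic reticulum and mitochondrial markers.
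5. Work out each fraction's percentage of the total V-ATPase alongside its signal per milligram. Pool the main peak for each treatment. For faster repeats, set two sucrose layers just either side of the measured range and collect between them.
6. Leave out carbonate and urea washes, which open vesicles and inactivate pumps. Confirm that ATP-driven quenching is blocked by bafilomycin and reversed by ammonium.
7. Measure initial rates of sodium-dependent fluorescence recovery from comparable starting quenches, subtract the recovery without sodium, and fit the kinetics using independent preparations.

The density I quoted is inferred from marker positions in a single species, and pumping in those fractions has not been established. Your refractometer readings therefore take priority, and the controls in step 6 must work before you interpret Vmax.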